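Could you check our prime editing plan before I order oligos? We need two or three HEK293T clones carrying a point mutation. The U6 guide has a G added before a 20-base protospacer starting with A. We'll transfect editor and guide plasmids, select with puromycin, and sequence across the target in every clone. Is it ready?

Unwanted indels are the common concern, but sequencing each clone lets you discard those.

I did pause at the base added for transcription's sake, because such conveniences can hurt when a reagent is scarce and never renewed. In virus-like particles carrying editor ribonucleoprotein, that G can cut editing three- to fivefold at some targets, probably in part through poorer guide loading. There I'd keep the spacer at 20 nucleotides, either native or with G replacing the first base.

Your cells, however, will keep making guide and editor from plasmids for days. An added G is often tolerated under sustained expression, and you need only a few correct clones. Order the oligos as designed and transfect as usual.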